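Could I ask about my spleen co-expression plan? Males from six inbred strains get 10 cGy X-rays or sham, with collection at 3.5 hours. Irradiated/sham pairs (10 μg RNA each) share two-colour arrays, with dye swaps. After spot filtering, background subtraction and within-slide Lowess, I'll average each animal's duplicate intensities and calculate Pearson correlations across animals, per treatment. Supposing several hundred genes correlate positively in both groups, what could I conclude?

The step that concerns me is moving from two-colour ratios to individual intensities. Within-slide Lowess corrects the imbalance between channels, but leaves their average brightness essentially untouched. Differences in hybridisation, washing, printing and scanning therefore remain in each animal's values and move many genes together. Dye swaps address dye bias, while averaging two slides reduces independent slide noise only by a factor of about 1.4.

As a rough estimate, slide brightness might have a standard deviation of 0.4 log2 units, or about 0.3 after averaging. A typical gene's variation among animals, including strain differences and measurement noise, might be 0.2 to 0.3. The correlation between two unrelated genes is then the shared variance divided by the total, about 0.5 to 0.7. To keep that below 0.1, the slide effect would have to be under about 0.1 log2 units, or 7 per cent, which I wouldn't assume for unscaled arrays. Among thousands of spots, several hundred correlated genes could easily arise this way.

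Finding them in both treatments offers little reassurance, because each irradiated animal shares its slides with a sham partner. The same brightness pattern is written into both datasets. Real strain differences, including spleen cell composition, may contribute too, but these correlations cannot separate them from the slide effect.

As planned, you couldn't conclude that the genes are co-regulated or that their network is preserved after irradiation. The likeliest explanation for a large, uniformly positive block is shared slide signal. Check whether its first principal component tracks median slide intensity, then normalise between arrays, for example by quantile normalisation of the average intensities, and recalculate. Modules that survive and no longer track slide or batch are credible co-expression candidates. Your within-slide ratios remain suitable for measuring the radiation response.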